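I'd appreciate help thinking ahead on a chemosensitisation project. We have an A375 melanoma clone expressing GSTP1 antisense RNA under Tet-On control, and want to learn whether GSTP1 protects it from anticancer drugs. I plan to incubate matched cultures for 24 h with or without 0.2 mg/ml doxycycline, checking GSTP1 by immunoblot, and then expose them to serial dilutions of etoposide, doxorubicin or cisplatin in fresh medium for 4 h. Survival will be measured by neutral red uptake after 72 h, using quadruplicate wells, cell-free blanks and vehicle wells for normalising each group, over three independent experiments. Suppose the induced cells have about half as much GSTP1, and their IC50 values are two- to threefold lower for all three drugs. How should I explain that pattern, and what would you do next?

Let's follow an induced cell. It meets 0.2 mg/ml doxycycline, which is 200 μg/ml, or roughly 400 μM. Tet-On normally needs only about 0.1 to 2 μg/ml. The antisense switches on, but within hours mitochondrial translation is also strongly inhibited, an effect that begins at a few μg/ml. By 24 hours we expect a stressed cell with impaired respiration and slowed division, possibly already dying. Its uninduced partner has experienced none of this.

Now we change the medium and add the anticancer drug. Doxycycline starts to leave, but rebuilding respiratory complexes takes much longer than our four-hour exposure. The cell therefore meets DNA damage while already injured, and at this dose that could readily shift an IC50 two- to threefold. Even the lower GSTP1 could partly reflect toxicity.

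Do our vehicle wells rescue the comparison? They correct for the cell loss caused by doxycycline alone, but cannot correct for altered drug sensitivity in the survivors. A similar shift for all three drugs fits general stress, although it also fits a shared GSTP1 role in death signalling.

We therefore cannot credit this pattern to GSTP1, and doxycycline toxicity is the leading suspect. First we check whether mg/ml was a slip for μg/ml. If it was, the knockdown explanation becomes plausible, pending a doxycycline control. Otherwise, we titrate over roughly 0.05 to 2 μg/ml and repeat at the lowest dose that lowers GSTP1 without affecting growth. Either way, we treat empty-vector Tet-On cells identically. Sensitisation confined to the antisense cells, ideally reversed by restoring GSTP1, would support protection.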